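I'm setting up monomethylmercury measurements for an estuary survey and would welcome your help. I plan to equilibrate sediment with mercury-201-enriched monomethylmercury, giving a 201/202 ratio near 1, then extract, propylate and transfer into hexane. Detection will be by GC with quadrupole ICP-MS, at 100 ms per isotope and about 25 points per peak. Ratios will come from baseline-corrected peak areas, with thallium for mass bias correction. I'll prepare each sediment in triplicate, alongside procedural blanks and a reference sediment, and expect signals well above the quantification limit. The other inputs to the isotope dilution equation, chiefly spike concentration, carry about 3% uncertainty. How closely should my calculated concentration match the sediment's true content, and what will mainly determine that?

I'll start with what each step does to the ratio. Once the spike has equilibrated, incomplete extraction, adsorption to glass, partial propylation and hexane evaporation affect both isotopes alike, so they cancel. Blanks cover reagent contamination, and thallium should leave only a few tenths of a percent of mass bias.

Could the extractant or propylating reagent also methylate inorganic mercury? If methylmercury is 1% of the total, converting 0.03% would add about 3%, unseen in blanks. Separating methylmercury from inorganic mercury before propylation normally keeps this small, and I could check the most contaminated sediment with an inorganic mercury-199 addition.

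Then I wonder about reading the isotopes sequentially while the peak changes. The 100 ms lag skews individual ratios in opposite directions on the rising and falling sides, but integrating 25 points essentially cancels that. With strong signals and a ratio near 1, I'd estimate roughly 0.5–1.5% precision. Combined in quadrature with 3%, that gives about 3.0–3.5%, so simultaneous detection would gain little.

I'd therefore expect agreement with the true content to roughly 3–4%, or 6–8% at 95% confidence if your 3% is a standard uncertainty. The spike concentration will mainly determine that, so careful reverse isotope dilution is where I'd put further effort.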